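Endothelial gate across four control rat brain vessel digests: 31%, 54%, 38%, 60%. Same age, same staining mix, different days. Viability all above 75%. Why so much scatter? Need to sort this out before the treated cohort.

Most likely the digest is releasing cells differently each day. Viability won't reveal that, because undigested vessels are lost at the strainer or singlet gate. Variable myelin, debris or parenchymal carryover comes next, followed by enzyme damage to your marker.

Check your existing files first. Shifting doublet fractions suggest dissociation, varying marker-negative events suggest carryover, and dimmer endothelial staining suggests epitope loss or staining drift. Then split one vessel pool into three parallel digests to see how much scatter appears without animal differences.

Standardise tissue mass, enzyme lot, time and trituration, using single-use enzyme aliquots and no trypsin. Add a nuclear dye to exclude debris and counting beads to get cells per milligram.

Run treated and control animals together each day, and if scatter persists, count in sections instead.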